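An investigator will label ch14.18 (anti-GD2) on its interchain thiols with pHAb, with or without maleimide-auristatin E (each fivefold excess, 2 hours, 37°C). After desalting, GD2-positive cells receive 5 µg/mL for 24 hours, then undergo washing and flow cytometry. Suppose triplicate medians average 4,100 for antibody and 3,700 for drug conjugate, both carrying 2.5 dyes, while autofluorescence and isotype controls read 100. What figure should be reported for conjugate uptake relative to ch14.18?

Let's put the amounts on the board. At 5 µg/mL we have about 33 nM antibody, or 2 × 10¹³ molecules per mL. If we assume roughly 10⁵ to 10⁶ cells per mL, each taking up a few million antibodies, we use about 1–15% of that, so neither arm runs short. Full reduction gives eight thiols against ten equivalents of dye plus drug, so the reagents could compete. However, both products carry 2.5 dyes, and we need no brightness correction.

Could the attachments spoil binding? The interchain cysteines lie at the hinge and the base of the Fab, several nanometres from the binding loops, and the chains stay associated noncovalently. Taking a rough apparent affinity of 1–10 nM, we have about 77–97% occupancy. Even a twofold affinity loss would leave 62–94%, and we have little structural reason to expect that much. Both arms carry the dye, and any extra effect of the drug is part of what we want to measure.

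Now we compare the clocks. Binding takes minutes to an hour, and delivery to acidic compartments takes hours. Released auristatin can arrest cells in mitosis within 24 hours, altering their size and endocytosis, but it must first be internalised and freed, and most killing comes later. It could contribute to a small gap, so we gate on live single cells and compare scatter. For it to conceal a twofold uptake defect, it would have to nearly double the signal per cell, which is unlikely.

We therefore subtract background and get (3,700 − 100)/(4,100 − 100) = 0.90. We report conjugate uptake as about 90% of that of dye-labelled ch14.18, measured as accumulation in acidic compartments at 24 hours. Uptake is largely preserved, and the medians alone do not establish that the 10% gap is real.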